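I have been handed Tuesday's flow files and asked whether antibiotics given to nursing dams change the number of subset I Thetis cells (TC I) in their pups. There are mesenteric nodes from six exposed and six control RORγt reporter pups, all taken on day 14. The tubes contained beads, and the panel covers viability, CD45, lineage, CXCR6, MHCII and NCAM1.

I first need a definition that captures the whole subset. TC I are so low in RORγt that selecting reporter-positive events would cost me almost half of them in normal pups. Antibiotics might also dim the reporter, which I would mistake for cell loss. Fate mapping with RORγt-Cre misses most of the dark cells too.

I will therefore count every lineage-negative, CXCR6−, MHCII-high, NCAM1+ event among live CD45+ singlets, and note reporter status afterwards. Since I cannot assume the gate holds after treatment, I will check AIRE in reporter-negative cells from the next litter.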